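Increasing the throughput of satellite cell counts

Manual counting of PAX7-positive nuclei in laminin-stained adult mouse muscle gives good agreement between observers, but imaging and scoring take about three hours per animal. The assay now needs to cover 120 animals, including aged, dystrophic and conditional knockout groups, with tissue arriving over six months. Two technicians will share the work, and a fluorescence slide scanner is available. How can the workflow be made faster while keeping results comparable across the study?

Scan whole sections, detect candidate cells automatically in QuPath and have the technicians accept or reject them. Satellite cells are rare enough that review is quick, and 20 to 30 minutes of hands-on imaging and scoring per animal is a reasonable target.

1. Standardize the tissue. Use the same muscle, mid-belly level and thickness, typically 10 µm. Store blocks at −80°C and cut shortly before staining.
2. Control the batches. Reserve one lot of each antibody, mix groups within runs and include a reference block section each time. Use mouse-on-mouse blocking and an IgG1-specific secondary for the usual PAX7 monoclonal, since damaged fibers take up endogenous IgG.
3. Fix the scan settings. Start at 20x, ideally around 0.8 NA, and confirm that dim cells remain visible. An unstained channel helps identify autofluorescence in aged and dystrophic muscle.
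4. Build the detection. Segment DAPI nuclei with StarDist and flag them by PAX7 signal above local background. Keep the threshold permissive, because rejecting extras is easier than finding misses. Reviewers confirm the position beneath the laminin, while Cellpose or MuscleJ supplies fiber counts.
5. Validate before locking the pipeline. Compare against manual counts in three or four animals per group, looking for group-specific bias and agreement within about 10%, or your existing observer spread. Repeat this for groups arriving later.
6. Score blind. Split every group between both technicians and double-score 10% throughout to catch drift. Aim for at least 100 cells per control animal across spaced sections, and sample comparable areas in the others.

Report cells both per 100 fibers and per square millimeter, since atrophy and regeneration change the denominators.

If the knockout could lower PAX7 itself, check a subset with M-cadherin before locking the stain. Manual and automated counts can miss the same dim cells, even when controls stain well. If cells are being missed, compare pretreatments on adjacent knockout sections with no-primary controls, then use the best for every group. Acetone at −20°C for 10 minutes, then 10 minutes of air-drying before blocking, is worth trying with and without citrate retrieval, though it may not help in your tissue.

If automation fails validation, count systematically sampled fields from the scans by hand for all groups, which still saves the microscope time. Keep the raw scans so any revised pipeline can be rerun on every animal.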